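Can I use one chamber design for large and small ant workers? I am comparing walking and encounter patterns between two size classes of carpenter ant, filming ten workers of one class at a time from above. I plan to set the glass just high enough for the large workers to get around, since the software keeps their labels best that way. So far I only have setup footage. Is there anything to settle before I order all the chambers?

Settle the height with a pilot first. A lid can permit walking while altering it, and your large workers will have the least clearance. What looks like a difference between classes could partly be a difference in confinement.

In fruit flies, a tight lid makes paths less straight and affects locomotion more in the larger sex. That evidence is narrow and supplies no height for ants, so check your own animals as follows.

1. Build your proposed chamber and a clearly taller one. Film several independent groups of each class at both heights, balancing colonies across conditions. Keep lighting even and always use ten ants, since encounters affect turning.

2. Average each metric over the ants and count each video once.

3. Plot occupancy against distance from the wall. Divide edge from centre where the wall peak ends and score both, because an overall average can mask a central change.

4. For each class and metric, compute d = (mean in the shallower chamber − mean in the taller chamber) / the larger of their standard deviations.

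5. Regress large-worker d on small-worker d across metrics, once for locomotion and once for social behaviour. A slope well away from one suggests unequal sensitivity.

6. Read the d values themselves, especially for straightness and central movement. A magnitude around 0.2 is small and 0.8 is large. A slope of one can mean that both classes are badly affected.

If the shallow chamber changes behaviour, favour the taller one. Check it against a further height if in doubt, and watch for parallax.

Do not give up that headroom just to preserve labels. With one class per chamber, swaps mostly shuffle data within the same average. Correct a few videos by hand to confirm this for your metrics. You will need full correction if you later mix classes or study individuals.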